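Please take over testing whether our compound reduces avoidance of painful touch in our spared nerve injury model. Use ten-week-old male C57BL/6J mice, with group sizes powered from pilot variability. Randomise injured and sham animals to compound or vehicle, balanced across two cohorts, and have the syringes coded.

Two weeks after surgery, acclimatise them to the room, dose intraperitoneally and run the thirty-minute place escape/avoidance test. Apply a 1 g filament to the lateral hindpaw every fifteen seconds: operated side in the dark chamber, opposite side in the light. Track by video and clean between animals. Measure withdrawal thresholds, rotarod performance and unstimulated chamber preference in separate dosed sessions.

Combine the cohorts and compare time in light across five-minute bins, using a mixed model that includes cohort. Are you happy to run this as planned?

This test makes a mouse trade its preference for darkness against touch on the injured paw, so I need to consider what else could change time in the light when the compound is given.

Sedation or poor coordination could leave a mouse sitting in the dark and mimic relief. The dosed rotarod session addresses motor impairment, and video tracking should reveal reduced movement during the test itself. A change in anxiety or light aversion could also shift the balance, but the dosed, unstimulated preference session examines that directly, including in injured animals.

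Next I consider whether the two paws offer a meaningful contrast. The lateral hindpaw is the spared sural territory in the standard operation, so the filament reaches sensitised skin. A 1 g force can sometimes provoke withdrawal from a healthy mouse paw, which means the light chamber may not be entirely neutral. Still, it should be considerably more unpleasant on the injured side, and shams show what the same stimulation does without that asymmetry. Any sensitisation of the opposite paw would tend to narrow the assay window, which the vehicle groups will reveal.

Could the compound impair learning instead of reducing unpleasantness? I cannot exclude that entirely, but stimulation recurs every fifteen seconds and nothing must be remembered between days. It would limit a claim about mechanism, whereas your question is whether avoidance falls. Withdrawal thresholds will help show whether sensitivity falls alongside it.

Finally, pooling could mislead if surgery or baseline preference differed between cohorts that received different treatments. Here, treatments are balanced across cohorts and cohort is in the model, so such shifts should not masquerade as a drug effect. The mixed model also accommodates repeated bins from each mouse.

I am happy to go ahead as planned. I am fairly confident that the risk of mistaking motor effects or altered chamber preference for reduced avoidance is low, with the conclusion applying to male mice two weeks after this injury.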